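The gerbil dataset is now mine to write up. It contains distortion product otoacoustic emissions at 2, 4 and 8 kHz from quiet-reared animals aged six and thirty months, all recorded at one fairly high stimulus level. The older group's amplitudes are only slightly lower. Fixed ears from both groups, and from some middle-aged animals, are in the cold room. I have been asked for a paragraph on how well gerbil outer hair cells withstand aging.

I cannot get survival from these amplitudes. Aging mice can retain nearly youthful emissions despite losing half or more of the outer hair cells at the matching place. Survivors may sustain the signal, or more basal cells may contribute, especially with loud stimuli like ours. The explanation is unsettled and the mouse magnitudes may not apply to gerbils, so I need to examine our tissue.

I will stain whole mounts from all three ages with phalloidin and for myosin VI. Using a gerbil frequency map, I will sample from apex to base, include each tested place and note its distance from the apex. A healthy base would not vouch for the rest.

Next I will count inner and outer cells separately per 100 micrometers, adding fields around patchy loss. Percent survival is 100 × old density / mean young density, matched for place and colony.

If survival is low where emissions are strong, I will verify the mapping and nearby fields, then report both findings. Any further recordings should include lower stimulus levels.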